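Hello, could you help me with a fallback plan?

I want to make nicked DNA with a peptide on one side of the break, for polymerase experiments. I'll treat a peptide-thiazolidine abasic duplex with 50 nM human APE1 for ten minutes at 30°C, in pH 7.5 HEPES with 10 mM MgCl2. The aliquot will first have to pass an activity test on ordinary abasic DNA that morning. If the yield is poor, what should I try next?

Most people would blame dead enzyme, but your morning test excludes that. I'm more interested in your carrying the settings for one input over to another. Inputs can have different natural ranges, and a shared setting shortchanges whichever it fits worse. In gait analysis, curves describing how strides diverge level off at different times for different signals, so one fitting window covers the whole rise for one and only part for another.

Your ten minutes and your buffer both fit the ordinary site. The adduct will look uncuttable, and you might abandon a workable preparation. Unlike the gait problem, though, this one takes more than a longer window.

At 10 mM MgCl2 and pH 7.5, even micromolar APE1 hardly touches the adduct in an hour. Move to 30 mM HEPES at pH 6.8 with 0.1 mM MgCl2, where it is cut, although we don't know why. Around 20 nM enzyme is saturating, and half the adduct goes in about 17 minutes, so sample out to an hour to choose your endpoint.

Before scaling up, run a 3′-labelled pilot. The downstream fragment you want retains the peptide and migrates behind the product from ordinary abasic DNA.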